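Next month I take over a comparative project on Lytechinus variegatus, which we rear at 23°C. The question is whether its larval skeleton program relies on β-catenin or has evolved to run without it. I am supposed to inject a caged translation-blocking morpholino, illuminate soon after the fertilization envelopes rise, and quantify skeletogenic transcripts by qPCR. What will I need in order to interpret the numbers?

Ordinarily one would take normal transcript levels in badly animalized embryos as evidence of independence, but that reasoning can turn a timing effect into an evolutionary claim. In *Paracentrotus lividus*, release 20 minutes after fertilization produces just that combination, although the skeletogenic genes are dependent and go silent when the block comes before fertilization. Whether *Lytechinus* behaves likewise is not established, so I need to compare the timings myself.

First, and most important, I will inject ordinary, uncaged morpholino into unfertilized eggs. These embryos will be the reference for the later release, with controls reared beside both.

Second, I will validate the light-controlled version. For morpholino paired with a photocleavable complementary strand, the working exposure is 365 nm at 60 mW/cm² for 20 minutes. Given before fertilization, it should match the ordinary morpholino and shut off a reporter bearing the target site. I also need uninjected embryos that get the light and injected ones that do not.

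Third, I will run *tbr* and *foxA* with my targets and look for both to vanish in the reference group. In *Paracentrotus*, *foxA* is lost even when release waits 4 hours, so I won't treat it as proof of a quick block.

Fourth, I will take two stages to distinguish onset from upkeep. The 10- and 15-hour samples used at 18°C need rechecking for my species and warmer cultures.

Fifth, I will do in situs, since qPCR can overlook patchy expression in a reduced set of cells.

If the early block removes my targets, I will report reliance on β-catenin. I will propose independence only if their amounts and patterns persist while that block eliminates both markers.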